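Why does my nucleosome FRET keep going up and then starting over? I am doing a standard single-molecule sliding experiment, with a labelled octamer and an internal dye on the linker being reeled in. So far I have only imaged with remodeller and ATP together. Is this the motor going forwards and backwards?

Compare your labelled nucleosomes with unlabelled ones in matched native-gel sliding reactions, and take movies with enzyme but no ATP.

For each lane, divide the product band by all nucleosome bands combined. Less product with the dye suggests it hampers entry into the core, so your restarts could be aborted pulls. The movies matter because binding by itself can deliver something like half the climb and restart it equally often. Neither feature alone proves motor action.

Reports of dye obstruction are few and conflicting, so see whether it applies to your setup.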